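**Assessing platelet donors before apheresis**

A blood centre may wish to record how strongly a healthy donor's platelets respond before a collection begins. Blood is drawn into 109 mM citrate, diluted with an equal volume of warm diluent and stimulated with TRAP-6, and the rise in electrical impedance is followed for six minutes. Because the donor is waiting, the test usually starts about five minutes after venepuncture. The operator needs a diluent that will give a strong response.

Choose the diluent according to the age of the sample. At five minutes, use plain 154 mM NaCl. Replacing the calcium bound by citrate seems sensible, but the response with calcium is then depressed by almost a third from its rested value. The response in saline is already fully developed and appears to exceed it. For samples held for 30–120 minutes, use saline containing 3 mM CaCl₂. This reversal is unexplained and rests on limited evidence, so verify it by testing split samples in both diluents at five and 30 minutes.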